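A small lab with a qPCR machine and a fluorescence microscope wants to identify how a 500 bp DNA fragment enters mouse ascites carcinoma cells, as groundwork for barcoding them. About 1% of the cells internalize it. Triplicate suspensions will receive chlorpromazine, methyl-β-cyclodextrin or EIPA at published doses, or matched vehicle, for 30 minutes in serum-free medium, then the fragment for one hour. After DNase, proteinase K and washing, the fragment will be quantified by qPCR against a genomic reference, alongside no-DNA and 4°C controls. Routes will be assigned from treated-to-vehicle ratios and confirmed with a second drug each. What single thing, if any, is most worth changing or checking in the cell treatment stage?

Your whole signal comes from about one cell in a hundred, so a side effect involving very few cells could be as large as the uptake you are measuring. Surface-bound fragment could easily be that large, but DNase, proteinase K and the 4°C control address it. General cell loss is handled by the genomic reference, and solvent effects by the matched vehicles.

Membrane damage is harder to dismiss. Chlorpromazine is a membrane-active amphiphile, methyl-β-cyclodextrin extracts cholesterol, and published doses can be considerably harsher in another cell type without serum. Over 90 minutes, injury to a few percent of the cells is quite plausible. DNase should clear much of the fragment from cells that stay open, but cells that leak and reseal would protect it. If just 1% acquired a normal load that way, your signal would double, or complete inhibition would look like no effect. Conversely, if the rare internalizing cells were especially fragile, losing them would look like inhibition.

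An ordinary viability count would not settle this, because a fall from 96% to 95% could conceal the entire population of interest. The 4°C control does not reproduce drug injury at 37°C, and a second drug may share the same problem, particularly if both target cholesterol. You need to see which cells contain the DNA.

The check most worth making is therefore a microscope pilot of each drug dose with fluorescently labeled fragment, using your exact treatment and washes. Include a spectrally distinct impermeant dye such as propidium iodide during the incubation, so that transient leaks can register too. Score several thousand cells per condition, enough for dozens of positives in the vehicle, and take forward only doses that add no detectable leaky, fragment-positive cells or cell loss. Without that, there is a real risk that your ratios will reflect membrane injury and point to the wrong route.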